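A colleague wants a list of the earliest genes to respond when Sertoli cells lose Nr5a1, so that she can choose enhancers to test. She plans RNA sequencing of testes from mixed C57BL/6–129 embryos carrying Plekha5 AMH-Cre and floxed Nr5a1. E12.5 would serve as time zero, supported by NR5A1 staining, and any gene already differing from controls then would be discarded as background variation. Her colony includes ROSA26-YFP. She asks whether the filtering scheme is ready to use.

The filter assumes that Cre has not acted at time zero, and NR5A1 staining cannot establish that. In this system, ROSA26-YFP marks essentially all Sertoli cells by E12.5, sooner than anticipated, while NR5A1 is still detectable then and is lost at E13.5. Her baseline may contain recombined cells, so the filter could discard the very early responses she wants.

Because results are not the same in every lab, she should check her colony before sequencing. She should immunostain E12.5 and E14.5 testes with Cre, reporter and wild-type Nr5a1 for YFP and compare the labeled Sertoli fractions. Even partial labeling at E12.5 shows prior Cre activity. If she then needs the onset, she can try E11.5, checking whether it is negative and adjusting as needed.

She should also co-stain NR5A1 and YFP at E12.5 and E13.5, beside Cre-positive wild-type controls, and order the expression changes against the protein loss she sees in Sertoli cells. I recommend dropping the E12.5 filter unless her own embryos show that this stage precedes recombination.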